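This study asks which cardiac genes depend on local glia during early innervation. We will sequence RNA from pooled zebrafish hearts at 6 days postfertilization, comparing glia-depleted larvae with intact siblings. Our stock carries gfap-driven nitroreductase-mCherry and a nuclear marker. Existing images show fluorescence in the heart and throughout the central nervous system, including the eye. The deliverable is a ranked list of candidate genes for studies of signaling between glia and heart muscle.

Deliver metronidazole through the caudal vein when producing the depleted group. Immersion would ablate central glia too, and no expression model could then separate local signaling from the consequences of brain injury.

Venous delivery can remove heart cells while leaving retinal signal detectably unchanged, plausibly because the heart is exposed first. A low body-wide average concentration therefore does not predict failure. Nor does the drug's access to nervous tissue mean that a lethal amount gets there.

Before collecting RNA, we will titrate single and daily injections over days 3 to 5 against injected vehicle. Day 6 imaging will give each organ's loss as 1 − treated mean / vehicle mean, after background subtraction, with nuclear counts as a check. Sequencing proceeds at the lowest exposure that depletes the heart, provided the retinal confidence interval excludes our prespecified unacceptable loss. Because support for selectivity is limited, we will also examine brain, spinal cord and gut.

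We will then rank genes by differential expression, accounting for clutch, and retest leading candidates in laser-ablated hearts and their own controls.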